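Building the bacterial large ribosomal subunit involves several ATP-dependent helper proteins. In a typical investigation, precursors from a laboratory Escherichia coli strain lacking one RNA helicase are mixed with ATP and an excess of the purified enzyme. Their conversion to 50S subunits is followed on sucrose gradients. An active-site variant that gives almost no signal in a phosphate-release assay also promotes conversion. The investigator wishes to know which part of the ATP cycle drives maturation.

An enzyme that splits ATP once and retains the products releases almost no phosphate, yet may mature the particle it occupies. With enough enzyme for every precursor, rescue therefore suggests only that repeated turnover is unnecessary.

The key test counts bound products. Incubate variant and precursors with alpha-labelled ATP, keeping enzyme in excess over nucleotide. Denature the entire reaction, separate the nucleotides by thin-layer chromatography and calculate ADP/(ADP + ATP). Include wild type, and subtract the background from precursors alone. ADP formed by the variant means that ATP cleavage remains a candidate trigger.

Next, incubate precursors and each enzyme for an hour with buffer, 1 mM ATP or 1 mM AMP-PNP, and compare mature/(mature + precursor). Stimulation by this non-hydrolysable analogue suggests that binding is sufficient. A negative result decides little, since analogues are imperfect mimics.

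Finally, blot the finished subunits for the helicase and normalise to a core ribosomal protein. Accumulation of the variant points to defective release. Product retention cannot be assumed from other enzymes and must be tested for each variant.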